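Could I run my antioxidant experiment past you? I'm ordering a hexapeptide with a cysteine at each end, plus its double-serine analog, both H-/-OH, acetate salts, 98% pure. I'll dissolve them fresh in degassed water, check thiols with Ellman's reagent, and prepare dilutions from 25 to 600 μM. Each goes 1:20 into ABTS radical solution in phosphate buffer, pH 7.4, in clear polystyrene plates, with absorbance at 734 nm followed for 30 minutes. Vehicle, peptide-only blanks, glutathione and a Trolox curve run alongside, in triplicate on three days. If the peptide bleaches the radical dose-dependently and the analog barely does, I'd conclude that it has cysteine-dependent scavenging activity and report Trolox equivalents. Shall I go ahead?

With a cysteine at each end, your peptide could close into a disulfide ring or form oligomers before it meets the radical, which would lower its apparent activity. Fresh solutions in degassed water limit that, and Ellman's reagent would reveal a substantial loss. Trace metals in phosphate can speed air oxidation, but the peptide only enters that buffer when the radical is already there to react with it.

I also considered what else could remove the color. Acetate is essentially unreactive toward the radical and far too dilute to shift the buffer's pH. The free amino terminus, or any tyrosine or tryptophan among the middle residues, could contribute, but the serine analog shares those features and would expose a large effect. Spontaneous fading and losses to polystyrene are covered by the vehicle wells, while the peptide-only blanks would show turbidity. If you generate the radical with persulfate, leftover oxidant could consume some thiol, although the usual preparation with excess ABTS leaves little, and weak glutathione activity would flag it.

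Your dilution gives roughly 1.25 to 30 μM peptide, or 2.5 to 60 μM thiol, against a rough estimate of 50 to 90 μM radical at typical starting absorbances. The top dose may approach complete bleaching, but the lower ones should give a usable slope. Thiols can keep reacting after Trolox has finished and can oxidize beyond the disulfide, so the equivalents depend on reading time. Your 30-minute trace already captures that behavior.

I think the risk of a misleading result is low, and I am fairly confident you can go ahead as planned. Dose-dependent bleaching with a nearly inactive analog would support cysteine-dependent ABTS scavenging, expressed as Trolox equivalents at your stated time and pH.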